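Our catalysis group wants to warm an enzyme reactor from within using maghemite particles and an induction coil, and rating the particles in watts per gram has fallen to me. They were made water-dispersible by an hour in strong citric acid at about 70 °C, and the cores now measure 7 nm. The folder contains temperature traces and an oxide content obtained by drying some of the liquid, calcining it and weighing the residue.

That residue worries me. Hot citric acid may have turned half the iron into complexes and minute fragments that hardly heat, and calcination turns them into weighable oxide. I will instead freeze a known volume of the liquid, measure its moment up to 5 T, subtract the diamagnetic background and extrapolate the high-field line to zero field. That intercept divided by roughly 50 A·m²/kg, an assumption I must report, gives the magnetic mass. I will scale it to the heated volume and divide the power by it. The residue then only checks what fraction is magnetic.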